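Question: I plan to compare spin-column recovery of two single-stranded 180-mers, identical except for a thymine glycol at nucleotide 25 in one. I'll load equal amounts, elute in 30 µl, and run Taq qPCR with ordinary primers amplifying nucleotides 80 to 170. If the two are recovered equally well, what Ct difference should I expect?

Best answer: You are amplifying a template with an obstacle in it, so it's fair to ask whether Ct will reflect ease of copying as well as quantity. That happens when the polymerase must cross the obstacle, or a primer must sit on it. With non-proofreading Taq, thymine glycol costs about four cycles if the primer stops several bases short. It costs five to six if the primer ends one nucleotide past it, which is the design to use for detecting the lesion.

Your lesion, however, is 55 nucleotides outside the amplicon. Neither primer touches it, and the first copy already includes the whole target before Taq reaches position 25. Both molecules offer the same undamaged stretch.

Expect no difference beyond replicate scatter. Go ahead with your ordinary primers, and read recovery from a standard curve.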